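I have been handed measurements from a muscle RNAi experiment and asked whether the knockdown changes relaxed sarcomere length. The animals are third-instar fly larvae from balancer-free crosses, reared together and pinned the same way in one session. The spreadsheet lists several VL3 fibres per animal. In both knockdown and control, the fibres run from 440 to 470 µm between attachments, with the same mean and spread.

My first thought is whether growth could pass for a phenotype. Larger larvae tend to have longer sarcomeres even within the third instar, so a knockdown that stunts animals can seem to shorten them. When fibre lengths differ between groups, the comparison needs one muscle and a shared length window.

Here, though, the muscle is the same and the fibre lengths already agree. The expected bias is the slope of sarcomere length against fibre length multiplied by the difference in mean fibre length, and that difference is zero. Reports of the size relationship vary among labs, and plotting these two columns will show ours, but no common slope could create a gap between these groups. Neither cross brings in a Tubby balancer, which would shorten sarcomeres by itself.

I will therefore keep every fibre, calculate one mean per larva, and run the usual two-sample t-test, reporting the difference with its confidence interval.

If there is an effect, size does not explain it. Any later claim about direct length control would need crawling data, because less active muscle can develop longer sarcomeres.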